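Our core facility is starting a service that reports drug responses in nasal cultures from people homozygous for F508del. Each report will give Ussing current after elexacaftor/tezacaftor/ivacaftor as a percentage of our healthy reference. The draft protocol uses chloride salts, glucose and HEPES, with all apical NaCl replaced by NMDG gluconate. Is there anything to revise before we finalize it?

Your baths need phosphate and apical sodium. Lacking either can depress corrected F508del current, and because phosphate omission spares wild-type current, your reference won't cancel the loss. Donors could look less responsive than they are.

Replace the NMDG gluconate with sodium gluconate. On both sides, substitute 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ for 4.9 mM KCl, setting pH 7.4 at 37°C. Record your healthy reference in these solutions too.

Evidence is sparse and clinical relevance is unsettled, so compare matched nasal inserts with and without phosphate before launch.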